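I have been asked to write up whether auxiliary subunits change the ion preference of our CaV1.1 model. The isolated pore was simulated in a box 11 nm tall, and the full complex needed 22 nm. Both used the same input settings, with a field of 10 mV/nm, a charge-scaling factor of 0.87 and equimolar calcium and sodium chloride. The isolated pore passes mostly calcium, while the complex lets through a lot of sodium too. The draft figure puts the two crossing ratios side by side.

First I must get both systems to the same effective voltage, at about 100 mV or below. Using V = fELz, with scaling factor f, field E and box height Lz, I get 96 mV for the pore and 191 mV for the complex. Copying the field into a taller box doubled the drive.

That alone could explain the figure. Over this range, a charge-scaled CaV1 pore can go from a calcium preference of a few dozen to roughly none, so I cannot credit the subunits with anything yet.

I will rerun the complex at 5 mV/nm. At perhaps four calcium crossings per microsecond, with sodium much rarer, I need to request tens of microseconds. I will also run each system without calcium at that voltage, to see how well calcium shuts out sodium.

The new figure will compare only the 96 mV ratios, with Poisson-based intervals. The 191 mV data get their own panel, and I will not present them as evidence that real channels lose selectivity there.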